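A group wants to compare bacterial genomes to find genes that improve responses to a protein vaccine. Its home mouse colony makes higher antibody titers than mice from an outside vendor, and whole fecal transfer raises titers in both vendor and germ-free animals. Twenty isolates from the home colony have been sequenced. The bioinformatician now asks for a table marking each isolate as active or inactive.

**1. Can the table be filled by giving each isolate to vendor or germ-free mice?**

That risks false labels. Feces deliver an active strain together with any species it relies on, and both recipients may lack those species. Active strains would then be filed as inactive, and the genome comparison could discard the very genes being sought.

**2. What experiment gives better labels?**

Find an antibiotic that removes the home colony's advantage throughout the immunization period, even after withdrawal. Verify by sequencing that candidates decline while other residents remain. Stop the drug, give single isolates daily for eight days, and vaccinate. Include untreated and antibiotic-only home mice, both dosed with saline. Express each response as (isolate − antibiotic-only) / (untreated − antibiotic-only).

**3. What should the bioinformatician receive?**

She needs those fractions with their uncertainty, and "active" should mean reproducibly above the antibiotic-only group. Labels should never be copied between relatives, which can behave differently. Since this design has been tested on only one trait, check colonization and mark strains that failed to establish as unresolved.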